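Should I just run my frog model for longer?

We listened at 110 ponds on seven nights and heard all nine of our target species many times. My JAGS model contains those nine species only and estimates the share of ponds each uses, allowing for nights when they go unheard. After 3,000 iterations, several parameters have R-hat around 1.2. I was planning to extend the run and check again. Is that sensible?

Your species list is fixed at nine, so yes, extend the run. Thorough surveys can cause stubbornly high R-hat when JAGS estimates total richness by data augmentation with a Beta(0.001, 1) inclusion prior. With almost no species missed, the indicators that include unseen species can mix very slowly, and extra iterations may not help. Your model has no such indicators, so read R-hat normally. Discard adequate burn-in, sample for longer, and confirm that traces overlap, effective sample sizes are adequate and R-hat approaches 1. Then report your estimates.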